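Mutations that cripple binding in a tube, a geneticist might think, will abolish it in cells. But the yeast kinase Cdc5, stripped of two phosphate-holding residues, keeps much of its recruitment to chromosomes, possibly through its intact binding groove. Docking then looks partly optional.

Microbiologists place similar trust in irradiated soil. Resistant bacteria can nevertheless survive, multiply on rewetting and swell the colony counts attributed to a strain added later. Both fields risk taking "treated" to mean "absent".

Exercise

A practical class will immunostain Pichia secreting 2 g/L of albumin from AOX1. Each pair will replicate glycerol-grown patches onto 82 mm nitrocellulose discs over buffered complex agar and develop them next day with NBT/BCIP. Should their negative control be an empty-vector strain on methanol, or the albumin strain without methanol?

Solution

The second control leaves the machinery in place, and residual activity matters when capacity is large and detection sensitive. Like the mutant kinase, the promoter probably keeps working a little once off glycerol. Like the soil survivors, its product builds up, probably until the stain saturates. Students could wrongly decide that the antibody is nonspecific.

Choose the empty-vector strain. Although the evidence is slight, expect that so strong a secretor may stain as heavily at zero as at 1% methanol. Put both strains on each disc, wash off the cells before probing, and watch development closely, since colour can appear within 30 seconds. To display induction as well, supply a weak secretor and include doses spanning 0.05–0.2%.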